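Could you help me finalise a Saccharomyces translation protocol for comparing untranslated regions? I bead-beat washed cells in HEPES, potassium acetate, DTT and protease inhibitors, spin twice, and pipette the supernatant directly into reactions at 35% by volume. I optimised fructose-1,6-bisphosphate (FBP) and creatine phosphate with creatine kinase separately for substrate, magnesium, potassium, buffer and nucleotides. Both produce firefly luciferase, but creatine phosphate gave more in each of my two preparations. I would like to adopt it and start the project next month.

Creatine phosphate is a reasonable choice on these data. A poor showing by FBP can mislead when the extract has been dialysed or gel-filtered, since those treatments probably remove small molecules that sustain glycolysis. Your supernatant goes directly into the reaction, so that loss has not occurred. You can read the comparison at face value and move to ordinary validation.

1. Write down the preparation exactly as you perform it. Fix the harvest density, buffer volume per gram of cells, beating time and both spins, and keep everything cold.

2. Fix the creatine phosphate recipe at the optimum you found. Record the kinase supplier, lot and activity, and store the reagents in small aliquots.

3. Prepare three lysates from independent cultures. Run the chosen recipe in triplicate in each, using one batch of luciferase mRNA and including no-template controls. Include your best FBP recipe alongside it to document the decision.

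4. Subtract the blanks and convert light output to active protein with a luciferase standard curve made in reaction mixture. Compare the recipes within each lysate, treating lysates as the independent replicates. If creatine phosphate stays ahead, adopt it.

5. Run a time course and an mRNA titration. Choose a reading time at which product is still accumulating steadily and an mRNA dose below saturation, so that differences between untranslated regions remain visible.

6. If you intend to store lysate, compare a fresh portion with one that has been flash-frozen and thawed once. If activity is adequate, freeze enough single-use aliquots for the project.

7. Put the same reference mRNA and a blank on every plate. Use the variation from your validation runs to set an acceptance range for new lysate batches and kinase lots.

Once those checks pass, begin comparing your constructs with creatine phosphate and creatine kinase as planned.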